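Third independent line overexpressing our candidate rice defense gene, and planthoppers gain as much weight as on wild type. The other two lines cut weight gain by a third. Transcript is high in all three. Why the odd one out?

My best bet is that the third line makes plenty of RNA but little working protein. A truncated or rearranged T-DNA can give a strong qPCR signal, since the amplicon covers so little of the message. Amplify and sequence the full transgene coding region from cDNA, using one construct-specific primer to exclude the native gene. If you have a tag or antibody, also run a western on all three lines using leaf sheath, where the hoppers feed. A broken transcript or missing protein is good grounds to replace the line.

Next, the plants you infested may not match the material you measured. The line could still be segregating, silencing in later generations, or expressing well in blades but poorly in sheaths. Genotype the assay plants, measure their sheath transcript, and move to homozygous seed if needed.

Third, the insertion or a tissue culture mutation may have increased susceptibility and cancelled the benefit. If the line's null segregants are more susceptible than wild type, suspect a background mutation and backcross. An insertion effect travels with the transgene, so checking that means mapping the flanks.

Less likely, the two resistant lines are the misleading ones. Confirm that they came from separate calli and aren't stunted or showing lesions, since sickly plants can be poor hosts. Their nulls should behave like wild type.

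I'd do the sequencing and western first, then repeat the assay with all three lines beside their own nulls, randomized in one run. Use 15 to 20 plants per genotype, weighing newly emerged females before and after 48 hours in Parafilm sachets, and count the plant as the replicate. A small assay can miss a one-third effect, so the discrepancy may disappear. Freeze sheath from each plant so you can relate expression to weight gain.

If it stays unexplained, test two or three more events and add a knockout. Report the odd line alongside the others either way.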